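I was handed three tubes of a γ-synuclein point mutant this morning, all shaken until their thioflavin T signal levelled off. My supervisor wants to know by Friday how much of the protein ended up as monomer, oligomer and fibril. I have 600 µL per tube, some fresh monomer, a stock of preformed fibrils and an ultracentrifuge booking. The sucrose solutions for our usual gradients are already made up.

Could I just load everything? No, because dense oligomers might land beside fibrils in 50% sucrose, and I would call them all fibrils. In plain buffer, those oligomers resist pelleting. So I'll save an unspun aliquot, spin the rest for 30 minutes at 100,000g, and measure what proportion stays soluble. What disappears is my fibril share. The supernatant then goes straight onto 10–50% sucrose for 4 hours at 113,000g. I'll split the soluble share according to the recovered protein: whatever tracks fresh monomer is monomer, and everything deeper, bottom included, is oligomer.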